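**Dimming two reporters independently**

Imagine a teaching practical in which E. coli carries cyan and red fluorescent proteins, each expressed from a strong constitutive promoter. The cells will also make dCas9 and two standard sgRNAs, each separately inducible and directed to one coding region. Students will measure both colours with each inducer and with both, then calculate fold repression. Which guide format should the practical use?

Guide format needs attention when a plain sgRNA shares dCas9 with an activating MS2 scaffold RNA, because it strongly lowers activation. Such circuits call for the same scaffold on both guides and, as laboratories' findings differ, a check of activation with the repressing guide on and off, with and without its site.

In this practical, both promoters are constitutive and both guides repress. No scaffold-driven activation can be lost, and the guides already share a format. Keep the standard sgRNAs, and calculate fold repression as uninduced divided by induced fluorescence, corrected for background and cell density.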